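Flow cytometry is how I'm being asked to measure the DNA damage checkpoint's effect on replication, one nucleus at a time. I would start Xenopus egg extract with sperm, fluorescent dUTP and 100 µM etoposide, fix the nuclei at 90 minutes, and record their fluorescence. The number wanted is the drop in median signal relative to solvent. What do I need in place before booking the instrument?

Ordinarily I'd call the whole drop checkpoint inhibition, but a poorly assembled nucleus could also be dim. At 300 µM, etoposide added alongside sperm stunts nuclei in Xenopus extract and reduces their chromatin-bound Cdc7, a kinase needed to start replication. Blocking the checkpoint doesn't recover that Cdc7. If my lower dose does likewise, I'd be counting an assembly defect as signaling. Labs don't all get the same result, so a pilot comes first.

I'll incubate sperm at 10 ng DNA/µl and 23 °C, giving solvent or my dose at 0 or 30 minutes, each with or without the checkpoint inhibitor caffeine at 5 mM. At several shared times after sperm addition, I'll measure dUTP signal and blot for chromatin Cdc7, its substrate Mcm4 and a checkpoint marker. I'll size nuclei by microscopy at 90 minutes.

Small nuclei or caffeine-resistant Cdc7 loss will disqualify a schedule. If time zero passes, I'll keep it. If only the delay passes and it still triggers signaling, I'll adopt it. Otherwise, I'll put aphidicolin through the same pilot.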